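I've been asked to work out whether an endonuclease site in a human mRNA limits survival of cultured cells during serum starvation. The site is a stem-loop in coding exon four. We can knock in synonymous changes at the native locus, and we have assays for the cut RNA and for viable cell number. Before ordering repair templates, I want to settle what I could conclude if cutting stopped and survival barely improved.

With only that knock-in, I could conclude little about the pathway. Keeping the protein intact doesn't guarantee that the RNA is processed as before. In budding yeast BDF2, a synonymous hairpin edit eliminates detectable Rnt1p cleavage product and also makes a new 3′ splice site, which is used. Cells lacking BDF1 are rescued less by it in 0.6 M NaCl than by a four-codon deletion, probably because the extra splicing leads to decay.

It isn't established that this carries over to human cells. Still, exon four has usable 5′ splice sites upstream, so I need a second template carrying a small in-frame deletion in the stem-loop. I'll compare the lines at a starvation time where rescue is clear without being saturated. A difference would tell me that one allele has its own effect, though not which one.

I'll also scan the recoded region and flanks for new 3′ splice motifs after a pyrimidine-rich tract, and sequence RT-PCR products running from before the upstream 5′ splice site to past the edit. Both templates go on today's order.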